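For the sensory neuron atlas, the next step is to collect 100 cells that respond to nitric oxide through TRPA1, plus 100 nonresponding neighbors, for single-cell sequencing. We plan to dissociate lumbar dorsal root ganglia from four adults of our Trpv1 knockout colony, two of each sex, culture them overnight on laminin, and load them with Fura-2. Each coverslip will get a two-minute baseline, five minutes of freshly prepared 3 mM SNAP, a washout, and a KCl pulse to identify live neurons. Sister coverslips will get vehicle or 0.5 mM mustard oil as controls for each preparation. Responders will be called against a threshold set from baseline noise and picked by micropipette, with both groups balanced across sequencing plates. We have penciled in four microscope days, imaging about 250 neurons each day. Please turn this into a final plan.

Four days at 250 neurons gives us 1,000 cells, so we need one in ten to respond even if every pick succeeds. Do we have grounds to expect that? Removing TRPV1 eliminates the other obvious route for nitric oxide, and it leaves the neurons that express TRPA1 in place. Fresh SNAP limits donor decay, KCl excludes dead cells, and balanced plates protect the sequencing comparison.

The uncertain step is whether nitric oxide drives TRPA1 hard enough to see. Perhaps a third of our neurons will carry the channel, so roughly a third of those must respond. SNAP releases nitric oxide gradually, and in normal neurons TRPV1 may supply much of the resulting calcium signal. Without it, we risk small, slow responses in only a few percent of cells. Mustard oil at 0.5 mM is a far stronger stimulus, so that control could look excellent while SNAP does almost nothing. We do not know the true rate, but at 3 percent we would have 30 cells before picking losses.

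A low rate would also undermine the labels. A threshold drawn from two quiet minutes can be crossed by drift during the next five, and 3 mM SNAP may raise calcium by other routes. Vehicle reveals the drift, but cannot tell us whether the remaining responses need TRPA1.

We will therefore hold the four collection days until we have run one pilot preparation from the colony, imaging a few hundred neurons each with vehicle, SNAP, and SNAP plus the TRPA1 blocker A-967079. If about 15 percent respond and the blocker brings that near the vehicle rate, we collect as planned. If responses are blockable but rarer, we book days and animals from the measured yield, allowing for lost picks. If they are indistinguishable from vehicle or survive the blocker, we do not sequence cells under this label.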